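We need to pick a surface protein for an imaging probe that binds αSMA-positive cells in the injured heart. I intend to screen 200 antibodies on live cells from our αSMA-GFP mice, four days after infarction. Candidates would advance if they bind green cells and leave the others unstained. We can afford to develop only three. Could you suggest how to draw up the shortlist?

Change the harvest day before you rank anything. On day 4 in these hearts, the green cells mostly contain αSMA, but they account for only about a fifth of the cells that do. The others lack GFP. An antibody that bound every αSMA-positive cell and nothing else would therefore stain many non-green cells, and your rule would reject it for poor specificity.

Run the screen on day 10, when reporter and protein match closely in both directions. Your shortlist will then describe that stage of healing, and you will give up information about early targets.

Digest the ventricles to a suspension, remove dead cells from the analysis with 7AAD, and use uninjured fibroblasts to set GFP background. Fix a portion and stain it for αSMA before treating the non-green cells as your negative reference. Expect few of them to stain. With that result, score each antibody by the share of green cells it binds and the share of non-green cells it spares, and advance the three that do best on both at day 10.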